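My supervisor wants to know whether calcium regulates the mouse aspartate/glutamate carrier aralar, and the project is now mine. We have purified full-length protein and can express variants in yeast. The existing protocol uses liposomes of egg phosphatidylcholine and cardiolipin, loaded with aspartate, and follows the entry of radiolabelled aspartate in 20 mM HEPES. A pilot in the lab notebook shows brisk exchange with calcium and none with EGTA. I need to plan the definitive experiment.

The pilot can't answer this. In salt-free buffer, EGTA deprives cardiolipin of divalent counter-charges, which can abolish uptake even for an unregulated carrier. Above all, I need magnesium in both conditions.

1. I'll treat the buffers with Chelex at 3 g/L before adding magnesium, and check residual calcium by ICP-MS if I can.

2. I'll strip the protein for 30 minutes with 50 mM each of EGTA and EDTA, then desalt into 5 mM EGTA. EDTA must go because it binds magnesium strongly.

3. I'll form the proteoliposomes with 5 mM EGTA and about 3 mM ultrapure MgCl₂, and keep magnesium in the gel-filtration and wash buffers.

4. My calcium-free buffer will be 20 mM HEPES at pH 7.4 with 5 mM EGTA and 1.5 mM free Mg²⁺. Total magnesium equals free + total EGTA × free/(Kd + free), using the apparent Kd for my pH, temperature and ionic strength.

5. For 1 mM free calcium, I'll include about 6 mM CaCl₂ and readjust the pH. With EGTA saturated, roughly 1.5 mM total magnesium matches the other buffer.

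6. I'll assay the transport domain alone in both buffers. Similar stimulation would show that the sensor isn't responsible. If it is inactive without calcium, I'll raise magnesium until uptake plateaus.

7. I'll also assay a folded mutant with alanines replacing the calcium-coordinating residues. Full activity would argue against magnesium or trace calcium activating that site.

8. I'll divide initial rates by the moles of protein actually incorporated, and claim regulation only if the wild type responds while neither control does.

The evidence for this artefact comes from one related carrier, and membrane destabilisation is only inferred, so I'd need a leakage assay before asserting that mechanism. If we move on to aspartate/glutamate exchange, which is electrogenic, I'll also have to control the membrane potential.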